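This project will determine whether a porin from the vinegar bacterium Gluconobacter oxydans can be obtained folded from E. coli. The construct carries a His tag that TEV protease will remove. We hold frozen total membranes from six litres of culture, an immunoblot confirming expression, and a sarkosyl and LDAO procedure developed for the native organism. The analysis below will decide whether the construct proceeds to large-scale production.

The primary comparison will be recovery with versus without sarkosyl, because pretreatment can make a recombinant porin unextractable despite working in its native host. Paired membrane aliquots will receive LDAO, 1% SB3-14 or 5% Elugent. We will blot equivalent amounts of all washes, supernatants and pellets. Insolubility following sarkosyl will not be scored as misfolding. Since the effect's generality is uncertain, we will retain sarkosyl if recovery is good, and extract total membranes directly if that performs better. The chosen detergent must also support TEV cleavage, which SB3-14 can prevent.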